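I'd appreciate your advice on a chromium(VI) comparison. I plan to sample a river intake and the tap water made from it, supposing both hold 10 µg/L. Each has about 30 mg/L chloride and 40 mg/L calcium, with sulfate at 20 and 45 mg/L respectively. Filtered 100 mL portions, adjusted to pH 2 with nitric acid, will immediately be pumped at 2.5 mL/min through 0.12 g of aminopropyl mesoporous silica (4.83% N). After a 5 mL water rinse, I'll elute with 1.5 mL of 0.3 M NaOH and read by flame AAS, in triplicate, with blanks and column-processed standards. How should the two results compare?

The two should read about the same. Each portion contains 1 µg of chromium(VI), which at full recovery gives about 0.67 mg/L in the eluate, a roughly 67-fold enrichment that flame AAS can measure comfortably.

The thing that could separate them is sulfate, which competes with hydrogen chromate for protonated amines and is more than twice as concentrated in the tap water. Your column holds about 0.41 mmol of amine. The river portion brings about 0.04 milliequivalents of sulfate and the tap portion about 0.09, so even complete capture would occupy only about 10% and 23% of the nominal sites. Chromium needs just 0.00002 mmol. Chloride binds weakly and is equal in both, while the most abundant competitor is the roughly 1 mmol of nitrate from acidification, which your standards share when adjusted the same way. The extra sulfate is a modest addition to that load and is unlikely to cause appreciable breakthrough.

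In the flame, calcium should matter little, since it passes through the positively charged sorbent and is rinsed away. Some sulfate will elute with the chromium, but into a sodium-rich background common to samples and column-processed standards, so any difference in response should be small.

The straightforward expectation holds: both waters should come out near 10 µg/L and agree within the scatter of your triplicates.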